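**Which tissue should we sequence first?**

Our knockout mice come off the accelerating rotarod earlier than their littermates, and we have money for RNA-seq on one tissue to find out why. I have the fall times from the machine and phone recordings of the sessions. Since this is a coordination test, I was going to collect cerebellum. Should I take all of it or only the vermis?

**Best answer:** Rescore your recordings before choosing. Fall time includes both keeping pace and clinging while the rod turns, so it cannot establish poor coordination. For each trial, record the first full passive rotation, the fall and the rotation count. Compare genotypes on time before and after that first rotation, counting rotation-free trials entirely as "before". Keep both parts, since discarding the second could erase your phenotype.

Earlier rotation is consistent with poor coordination. Similar walking time, with a confidence interval excluding a meaningful deficit, followed by fewer rotations and earlier falls suggests grip or motivation. Then check weight and grip strength before committing to cerebellum.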